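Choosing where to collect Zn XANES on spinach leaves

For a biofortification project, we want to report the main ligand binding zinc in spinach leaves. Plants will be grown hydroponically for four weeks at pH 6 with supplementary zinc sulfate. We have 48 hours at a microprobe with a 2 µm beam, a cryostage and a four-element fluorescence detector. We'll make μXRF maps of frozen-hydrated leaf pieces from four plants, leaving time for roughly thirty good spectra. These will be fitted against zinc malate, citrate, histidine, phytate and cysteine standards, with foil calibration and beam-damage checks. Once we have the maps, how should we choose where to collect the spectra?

Your maps will draw you towards the brightest spots, because those give clean spectra quickly. But the main ligand is whichever holds most of the leaf's zinc, and a few intense deposits may contain less than a large expanse of dim mesophyll. Pixels twenty times brighter than the rest, covering one percent of the area, hold only about a sixth of the total. Selection should therefore follow summed zinc counts.

Thickness could distort that accounting, since veins put more tissue in the beam, but they really do contain that extra zinc, and zinc fluorescence escapes reasonably well through a few hundred micrometres of hydrated leaf. Self-absorption should be minor outside dense deposits. Redistribution and radiation damage are already addressed by freezing and your repeat checks.

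What no choice of positions can fix is that this is spinach, which accumulates oxalate to several percent of its dry weight. Oxalate binds zinc and forms a poorly soluble salt, making it a serious candidate both in vacuoles and in deposits, yet it isn't among your five standards. A linear combination fit can only return what you offer it. Zinc oxalate would probably be assigned to malate or citrate, which also surround zinc with oxygen, and the residual might look respectable. I don't know that oxalate dominates in your plants, but the risk of naming the wrong ligand is substantial.

Divide each plant's maps into low, middle and high intensity classes that each hold a third of the background-subtracted zinc. Collect at two or three random positions per class, about seven or eight per plant, counting longer on dim points. Average the normalised spectra within classes, then weight the classes equally, treating plants as your replicates.

Before travelling, prepare zinc oxalate to measure alongside the other standards. If the carboxylate references prove interchangeable at your noise level, report organic acid coordination as a group. On those terms, I'm fairly confident the answer will represent the tissue you mapped.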